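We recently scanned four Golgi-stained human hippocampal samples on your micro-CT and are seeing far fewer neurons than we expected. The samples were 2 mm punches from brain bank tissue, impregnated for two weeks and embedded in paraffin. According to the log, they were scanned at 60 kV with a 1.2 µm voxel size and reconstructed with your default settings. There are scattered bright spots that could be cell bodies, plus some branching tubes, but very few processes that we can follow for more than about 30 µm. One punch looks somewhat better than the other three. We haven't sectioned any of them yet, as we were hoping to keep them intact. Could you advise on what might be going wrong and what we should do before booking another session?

My best bet is incomplete impregnation, compounded by the scan's resolution. Bright cell bodies with short stumps are typical of tissue with long formalin storage or a long postmortem interval, and the branching tubes are probably blood vessels. Check how the tissue was stored and whether the better punch had shorter fixation. If it came frozen and unfixed, suspect the staining temperature, since thawed tissue digests itself at room temperature or above, leaving few neurons to stain.

However, 1.2 µm voxels resolve roughly 3 µm at best, so even well-filled thin dendrites can vanish. Default smoothing or slight sample movement makes this worse. Ask us to reconstruct the better scan with minimal smoothing and rechecked alignment, then view maximum intensity projections through 50 to 100 µm.

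The decisive test is to sacrifice one poorer punch, or an offcut. Cut 50 to 80 µm sections, dewax and examine them in brightfield. To keep everything intact, you could instead dewax a punch and clear it in methyl salicylate, although you will only see the outer part.

If you see stumps optically too, rescanning won't help. Request fresh or briefly fixed tissue for Golgi-Cox and compare three, five and eight weeks of impregnation. For unfixed frozen tissue, try Golgi-Cox in an ice-water bath for about 30 days, alongside a room-temperature punch, as the gain in hippocampus is uncertain. If only long-fixed tissue is available, try Golgi-Kopsch.

If the dendrites are long, book a trial with one punch trimmed to 1 mm, using submicron voxels and longer exposures. For fine branches, synchrotron CT or thick-section microscopy is the better bet, and spines need microscopy.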